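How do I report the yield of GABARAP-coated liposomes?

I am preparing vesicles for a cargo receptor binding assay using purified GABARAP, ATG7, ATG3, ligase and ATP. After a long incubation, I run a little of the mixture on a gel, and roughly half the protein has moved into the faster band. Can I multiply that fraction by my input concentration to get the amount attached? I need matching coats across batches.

**Best answer:** First establish how much of that band travels with the vesicles. ATG7 AMPylates its substrate before lipid transfer. For LC3B, this soluble species can overlap the lipidated band and exaggerate yield. GABARAP shares the chemistry, but its overlap and the size of any error need checking in your system.

Using precleared stocks, prepare a batch alongside controls missing ATG3, liposomes or ATP. The ATG3 omission matters most, since it preserves AMPylation, whereas ATP omission abolishes both products.

Ultracentrifuge detergent-free aliquots at approximately 180,000 × g for 30 minutes. Quickly recover all the supernatant, adjust both fractions to one volume with sample buffer, and run equal portions. From background-subtracted bands in the linear range, calculate:

**Attached concentration = input concentration × fast pellet band / all GABARAP in pellet plus supernatant.**

Inspect control pellets for tube-bound protein, and verify sedimentation with fluorescent lipid. Avoid a standard deduction across batches, as leftover intermediate may vary. If the supernatants consistently contain almost no fast band, your shortcut is adequate.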